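In manganese-enhanced MRI of mice injected in the anterior cingulate cortex, some regions enhance by 6 h and fade by 24 h, while others keep gaining. The thalamic reticular nucleus and the distant locus coeruleus both fade, so the usual single scan at 24 h understates their earlier signal, and the farthest region need not enhance last. One possible explanation, which isn't established, is that direct axonal targets lose their supply as the injection site empties. Alternatively, early signal beside the fourth ventricle, including the locus coeruleus, may come from manganese that leaks into cerebrospinal fluid and washes out.

An early scan captures the signal whichever explanation is right. The following schedule is workable, though not shown to be better than other timings.

1. Scan before injection and at 30 min, 6 h and 24 h. Two delayed scans show the direction of change but cannot locate the peak.
2. Measure each target at both delayed times rather than predicting its timing from distance or wiring. The striatum and accumbens receive direct input, yet their enhanced volumes grow between these scans.
3. In aligned, intensity-normalized images, average a cube 0.3 mm wide in each target on each side. Divide by its 30 min value, and compare 6 h with 24 h. Report enhanced volume separately, because intensity can fall while volume holds.
4. Before calling signal near a ventricle a projection, check for leakage. In unsmoothed images from every scan, compare the target, the ventricle and ventricular lining without known input with their pre-injection values. Sample fluid and lining clear of the target, and use a distant non-target region to gauge scatter. If only the target rises beyond that scatter, leakage is less likely, though the fading remains unexplained. If fluid or lining also rises, report the route as unresolved, even where a projection is known.

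This pattern is known for male C57BL/6J mice given 3–5 nL of 0.6 M MnCl2 at one cingulate site, about three weeks after systemic manganese exposure. Away from that site, fading is known only in the thalamus and beside the fourth ventricle. Timing isn't established for other sites, doses, species or females, so pilot the full schedule in those settings.

After this injection, the usual 24 h scan gives more signal than 6 h in the globus pallidus, substantia nigra reticulata and ipsilateral accumbens. If all your targets are known to hold or gain through 24 h, make that your only delayed scan. If any target fades or its timing is unknown, keep the 6 h scan, even when only comparing groups, because an early difference could disappear by 24 h.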